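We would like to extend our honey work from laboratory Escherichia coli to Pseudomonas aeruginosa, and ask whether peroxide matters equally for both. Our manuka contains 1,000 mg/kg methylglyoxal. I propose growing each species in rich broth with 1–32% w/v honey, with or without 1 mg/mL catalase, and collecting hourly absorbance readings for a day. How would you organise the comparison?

Give each species a reagent methylglyoxal (MGO) series at 10–320 mg/L, matched to your dilutions and replicated with and without catalase. Include untreated, sugar-only and catalase-only wells. In rich broth, your catalase dose usually shortens the delay caused by reagent MGO, so its effect on manuka could exaggerate peroxide's role. Whether that rescue operates inside honey is an open question.

For E. coli, compare times to 10% of maximal absorbance at doses that still allow growth. The hours catalase recovers in honey are your upper estimate. If it recovers time in MGO beyond replicate scatter, subtract that for a lower estimate, no less than zero. This range is worth trying first, but it is unvalidated and assumes that delays add and the reagent mimics honey's MGO.

P. aeruginosa needs another readout. Dilute manuka barely delays it, and with catalase it shows no clear MGO dose response. Compare minimum inhibitory concentrations instead, checking whether catalase shifts the value for MGO as well as honey.

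Report the species separately, each with any MGO rescue, and treat both apparent peroxide contributions as upper estimates.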